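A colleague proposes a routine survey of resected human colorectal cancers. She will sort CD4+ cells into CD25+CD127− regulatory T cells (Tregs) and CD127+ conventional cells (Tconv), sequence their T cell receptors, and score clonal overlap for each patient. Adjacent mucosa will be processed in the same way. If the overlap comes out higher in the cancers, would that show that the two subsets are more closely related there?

Review: That reading needs a check, because the proposed Tconv gate admits CD25+CD127+ cells. In human breast tumors, these cells can resemble activated Tregs and share clones with them, so counting them as conventional can raise measured overlap. The pattern cannot be assumed in colorectal cancer or mucosa, but if it occurred mainly in the cancers, it could contribute to the difference she anticipates.

I recommend collecting CD25− cells, CD25+CD127− cells and CD25+CD127+ cells separately from both tissues. She should stain a portion of each specimen for FOXP3, CCR8 and CTLA4 as well, and see which of the other two populations the double-positives resemble. A match to Tregs would justify the description Treg-like without establishing origin or suppressive function.

She should then calculate overlap for every specimen with the double-positives left out of Tconv, and again with them included. If the cancer–mucosa difference persists both ways, it does not hinge on their assignment. If it appears only on pooling, she should report it as involving that population. I support the survey with the third gate added.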